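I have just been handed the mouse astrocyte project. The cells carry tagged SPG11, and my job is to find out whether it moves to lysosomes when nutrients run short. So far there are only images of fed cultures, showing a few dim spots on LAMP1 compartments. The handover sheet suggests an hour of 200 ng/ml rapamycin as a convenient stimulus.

I need to ask where mTORC1 ends up. Starvation releases it, but rapamycin can trap it on lysosomes, perhaps excluding other Rag partners. In HeLa cells, the drug sends the SPG11 complex below fed levels, so this shortcut could reverse my answer.

Astrocytes may differ, so I will compare vehicle, real starvation, rapamycin and 250 nM Torin1 at one hour, co-staining mTOR and LAMP1. I will amplify the tag to make losses visible, count puncta at a fixed threshold with zeros included, and normalise to each replicate's vehicle mean.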